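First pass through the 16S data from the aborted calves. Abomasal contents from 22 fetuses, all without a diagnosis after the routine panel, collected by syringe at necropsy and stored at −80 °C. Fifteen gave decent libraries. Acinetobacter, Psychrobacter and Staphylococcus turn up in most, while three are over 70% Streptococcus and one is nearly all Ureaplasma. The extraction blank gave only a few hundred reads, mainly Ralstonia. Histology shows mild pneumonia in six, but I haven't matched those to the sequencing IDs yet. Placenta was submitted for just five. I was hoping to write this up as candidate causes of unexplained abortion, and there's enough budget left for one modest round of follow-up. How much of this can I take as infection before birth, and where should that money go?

None of it proves infection before birth yet, but the Ureaplasma fetus and the three Streptococcus fetuses are worth pursuing. Ureaplasma diversum is a recognised cause of bovine abortion that routine culture misses, so it's your strongest lead. Streptococci cause sporadic abortions, but can also come from the birth canal or multiply after death. Check whether the original cultures grew them and whether the three share a sequence variant.

I'd treat Acinetobacter, Psychrobacter and Staphylococcus as probable contamination from skin, bedding or handling. Your blank argues against the extraction reagents as their main source, but doesn't cover collection. Percentages also mislead when there is little DNA, and the seven failed libraries may simply have had very few bacteria.

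Before spending anything, match the histology to the sequencing IDs, along with autolysis, lung inflation and placental findings. If those four fetuses are among the six with pneumonia, your case becomes much stronger. Have the pathologist reread the slides blind, looking for neutrophils and bacteria in airways, and for the peribronchiolar lymphoid cuffs associated with Ureaplasma.

I'd put the money into confirming the organisms in tissue. Run U. diversum qPCR on lung, abomasal contents and any placenta, and request Gram stains of lung from the streptococcal cases, followed by a targeted PCR. Include several fetuses without lesions as comparisons. Frozen lung is best, though paraffin blocks can work with short amplicons. If anything is left, run total 16S qPCR on the existing extracts and blank to see whether dominance reflects a high load. In situ hybridisation is the better buy if you already have convincing lesions and only need to place bacteria within them. I wouldn't pay for more sequencing.

Call a case a probable infection only where the organism, a substantial load and compatible lesions coincide. Report the others as detections of uncertain significance, and note that placentitis couldn't be assessed in 17 of the 22. Even with few confirmations, that makes a sound exploratory paper.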